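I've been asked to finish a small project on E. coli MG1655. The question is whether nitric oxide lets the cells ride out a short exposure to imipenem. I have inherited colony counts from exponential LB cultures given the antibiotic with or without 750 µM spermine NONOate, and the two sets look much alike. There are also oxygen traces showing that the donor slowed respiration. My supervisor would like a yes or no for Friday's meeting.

I should repeat that same dose in minimal salts with 0.4% glucose before answering. Killing seems to need proton motive force, and cells in LB can apparently maintain it by other routes when NO blocks their oxidases. So those oxygen traces don't establish that the membrane lost its energy.

I'll grow and treat exponential cultures in both media at equal density and aeration, giving nothing, donor, imipenem or both. Survival is final over initial CFU, and protection is log10(combined survival / imipenem survival). About 50 µM CCCP, with and without antibiotic, will show whether uncoupling can protect these cells. Imipenem must kill well in each medium, while CCCP and donor alone must not.

After 15 minutes of NO, I'll read 1 µM DiSC3(5) in buffer with amino acids or glucose to match, against untreated and depolarized references. Brighter means more depolarized.

Greater depolarization and protection in glucose would make Friday's answer "it depends on the medium". The mechanism is tentative, and growth arrest could contribute, so I'll follow growth too.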